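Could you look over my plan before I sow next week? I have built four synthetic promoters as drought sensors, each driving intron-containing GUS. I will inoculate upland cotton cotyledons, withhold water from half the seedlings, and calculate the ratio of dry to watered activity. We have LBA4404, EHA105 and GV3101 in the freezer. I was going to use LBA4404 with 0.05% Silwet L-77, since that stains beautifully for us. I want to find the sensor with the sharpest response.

Use EHA105 with 0.01% Tween 20 for all four sensors. LBA4404 and Silwet each stimulate wound-responsive genes, so your watered controls could already be partly switched on, shrinking the ratios.

Expect the strain change to leave about a quarter of your signal, and dropping Silwet to cost more. GV3101 would leave only about a tenth. Those figures are loosely established, so pilot your weakest sensor and measure the wound marker GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings. Return to LBA4404 only if detection becomes the limiting problem.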